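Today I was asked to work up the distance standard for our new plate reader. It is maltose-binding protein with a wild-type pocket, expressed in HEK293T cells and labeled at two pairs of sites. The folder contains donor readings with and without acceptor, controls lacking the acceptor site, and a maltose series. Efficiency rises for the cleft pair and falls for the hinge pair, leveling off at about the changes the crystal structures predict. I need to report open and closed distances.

Rejecting this batch on account of its origin would waste a good standard and weeks of cloning. I do know why the thought occurs to me. Wild-type MBP from mammalian cells can come through purification closed, apparently with a host ligand inside. In that case, both pairs read closed in buffer and neither responds to maltose, and I would need W340A and 10 mM maltose to obtain two states.

Here, though, the maltose series shows saturable changes in opposite directions and of the expected size. Protein that was already closed could not do that. The buffer sample is open, and I have no reason to mutate it.

I will proceed normally, assigning zero maltose to the open structure and the plateau to the closed one. For each, I will divide the fraction of donor signal remaining after acceptor addition by the control's fraction, and subtract from 1 to get E. Then r = R₀(1/E − 1)^(1/6) gives the distances, which I expect to fall within a few ångströms of the crystal β-carbon values.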